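A cleanup step biases a measurement whenever the chance of being thrown away is tied to the thing being measured.

Population geneticists meet this when they drop DNA positions that could not be read in all their genomes. Positions that differ between individuals are the likeliest to fail, so the tidied data understate diversity.

Anatomists meet it when flattening a retina for counting. Some of the edge, where cells are few, is cut away. The total then reads low and the density high, however carefully they count. Neither remainder represents the original.

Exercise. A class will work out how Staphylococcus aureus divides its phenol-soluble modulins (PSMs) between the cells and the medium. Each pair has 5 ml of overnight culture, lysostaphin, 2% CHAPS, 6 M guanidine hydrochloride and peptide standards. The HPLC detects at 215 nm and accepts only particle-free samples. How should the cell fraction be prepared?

Solution. Making a sample particle-free means discarding solids, together with anything stuck to them. If the cells are digested, their debris becomes the counterpart of the dropped positions and the severed edge. Peptide lost with it would exaggerate the medium's share.

The analogy cannot say whether that loss outweighs what lysis releases. Limited evidence says that lysostaphin followed by CHAPS does recover less than CHAPS on intact cells, possibly because freed proteins or lipids bind PSMs. Unlike dissection, though, this step can simply be omitted.

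Pellet the culture and save the medium for separate analysis. Vortex the intact cells in 300 µl of the guanidine for 10 minutes, spin at about 20,000g for 5 minutes, and work up the supernatant. Label the fractions "medium" and "extractable surface", since neither this wash nor a cleared lysate measures everything the cells hold.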